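A faint PCR product of the right size looks like proof that a plant has spliced some of its bZIP60 messenger RNA. Yet wholly unspliced template gives that product too, probably because hairpins in the template disturb copying.

Likewise, an N-ethyl impurity found after deprotecting an amino phosphonate need not have come from the starting material. Bromotrimethylsilane releases the ester's ethyl groups as ethyl bromide, which can attack the freshly uncovered amine. Both procedures manufacture a relative of the molecule put in.

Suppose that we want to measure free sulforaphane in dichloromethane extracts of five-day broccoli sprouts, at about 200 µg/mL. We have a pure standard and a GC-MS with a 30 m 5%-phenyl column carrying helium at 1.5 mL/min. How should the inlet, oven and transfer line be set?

Heat can alter sulforaphane as copying alters the template's product, and the new relative is 3-butenyl isothiocyanate. The sprouts would seem poorer in one compound and richer in the other. Subtracting a background would not restore the lost analyte, so the reaction must be prevented.

The vulnerable place is the column, where sulforaphane stays for minutes. After one minute at 60 °C, climb at 10 °C/min to 150 °C and hold until it has eluted, about 14 minutes, before heating to 280 °C. Brief exposure is tolerated, so use a 225 °C inlet split 20:1 and a 250–290 °C transfer line. Finally, follow m/z 113 throughout a run of the standard. Column breakdown makes a broad hump just before sulforaphane, which inspecting only the product's usual early peak would miss.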